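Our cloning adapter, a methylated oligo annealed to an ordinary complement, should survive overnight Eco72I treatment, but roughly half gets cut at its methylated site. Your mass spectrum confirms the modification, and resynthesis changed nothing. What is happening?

Your adapter is hemimethylated, which only partly protects it from Eco72I. The site contains a CpG on each strand, and the ordinary complement leaves one unmodified. Cutting of roughly half is unsurprising overnight, whichever strand is methylated and even with the methyl group beside the cleaved bond, though the fraction depends on dose and time. That fits both the correct mass spectrum and the unchanged result after resynthesis.

Order the complement with 5-methylcytosine at the site's central CpG as well, and check that the existing modification is on that CpG, since mass confirms composition but not position. Meanwhile, try a one-hour digest with the least enzyme that fully cuts your intended target, though you may still lose some adapter.

To confirm the cause, compare unmethylated, hemimethylated and doubly methylated duplexes on a polyacrylamide gel after 15 minutes, one hour and 16 hours at 37°C, starting with 1.8 units per pmol of duplex. By 16 hours, expect complete cutting of the first, partial cutting of the second and almost complete protection of the third. Anneal with a slight excess of complement and check on a native gel, because leftover single strands resist digestion and can look like protected adapter.

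If the doubly methylated duplex also cuts, reduce the enzyme and time, and keep glycerol below 5%. If the adapter doesn't need to retain the site, changing one base pair to destroy it is the surest solution. Any PCR step will erase the methylation, so digest before amplifying, and transform methylated constructs into a strain lacking McrA, McrBC and Mrr, such as DH10B.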